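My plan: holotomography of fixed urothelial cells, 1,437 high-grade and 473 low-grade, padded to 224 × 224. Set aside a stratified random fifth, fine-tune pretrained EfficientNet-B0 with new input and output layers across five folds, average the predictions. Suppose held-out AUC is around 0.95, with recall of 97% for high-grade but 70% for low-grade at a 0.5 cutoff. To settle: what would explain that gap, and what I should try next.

Your training set has about three high-grade cells for every low-grade one, so an unweighted loss teaches the network to call ambiguous cells high-grade. AUC measures ranking and is indifferent to that shift. As a rough check, two equal-width normal score distributions with an AUC of 0.95 and a 3:1 prior give recalls near 95% and 75% at a 0.5 cutoff, close to your figures.

Could a lucky seed or split be responsible? Your test set holds about 95 low-grade cells, making their recall uncertain by roughly nine percentage points either way at 95% confidence. That is well short of a 27-point gap, and averaging five models already dampens initialization effects.

The pretrained network also comes from colour photographs, and relies on edges, textures and shapes being informative. Refractive index maps lack colour but have those features, and fine-tuning adapts the filters, while padding preserves cell size. A serious mismatch would show up as poor ranking, which you don't have. A random split does assume independent images, however, and cells sharing a patient or slide could make the AUC optimistic. That limits claims about new patients, but isn't needed to explain the gap.

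The likeliest explanation is class imbalance combined with the 0.5 cutoff. Choose a new threshold using the out-of-fold predictions, fix it, and apply it once to the held-out set. For balanced recall, expect a high-grade probability cutoff somewhere around 0.75 to 0.8, giving roughly 88% in each class with unchanged AUC. Class weighting or balanced sampling is an alternative that should produce much the same trade. If missing high-grade cells is the costlier error, keep the cutoff lower, and evaluate with whole patients held out before claiming diagnostic performance.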